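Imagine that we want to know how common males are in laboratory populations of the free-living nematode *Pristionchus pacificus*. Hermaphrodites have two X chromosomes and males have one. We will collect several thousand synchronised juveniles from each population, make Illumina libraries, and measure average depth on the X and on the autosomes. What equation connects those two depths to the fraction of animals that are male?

Begin with the chromosomes. Let m be the male fraction, and assume that each animal contributes equal DNA. The average animal has 2(1 − m) + m = 2 − m copies of the X and two of each autosome, giving a copy ratio of 1 − m/2.

Next, turn copies into reads. Library preparation and mapping need not recover all chromosomes equally. If the X is recovered b times as well as the autosomes in both sexes, the depth ratio is

R = b(1 − m/2).

The familiar m = 2(1 − R) silently sets b to 1. Yet XX larvae of another nematode, *Strongyloides ratti*, give approximately 0.7 in PCR-amplified libraries, with GC bias the leading suspect. The familiar equation then returns 60% males where there are none. The evidence for 0.7 is just one dataset, the picture changes from lab to lab, and its relevance to *Pristionchus* is an open question. We must therefore measure b ourselves.

Setting m to zero shows how, since R then equals b. Sequence XX juveniles of the same stage, from a selfing culture checked for males, with the same protocol, even if it is PCR-free. Rearranging gives

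m = 2(1 − R/b).

Finally, compare X and autosomal depth in those controls within bins of equal GC content. If a shortfall vanishes there, GC correction is an alternative to the measured baseline. If it persists, examine the mapping and stay with the measured b.

Does the derivation guarantee a correct answer? It does not. It holds whatever causes the shortfall, but only with a shared bias and equal DNA per animal, and how closely it tracks real pools remains to be shown. A hand-counted mixture would let you test that.

Sequence the XX controls first, then use 2(1 − R) if they are near 1 and try 2(1 − R/b) if they fall below it.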